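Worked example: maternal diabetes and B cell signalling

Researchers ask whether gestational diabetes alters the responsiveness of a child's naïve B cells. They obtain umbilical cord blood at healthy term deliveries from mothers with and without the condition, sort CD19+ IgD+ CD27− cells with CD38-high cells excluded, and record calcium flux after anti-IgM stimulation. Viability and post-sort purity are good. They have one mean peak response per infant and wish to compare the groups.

Compare the responses directly, using Welch's t-test with infants as replicates, and report the difference with its confidence interval.

In adults, memory cells can occupy the naïve gate in proportions that vary with disease, unseen on reanalysis with the same markers. Evidence on the extent is mixed, so check receptor mutations when comparing adult groups. These samples, however, are cord blood from healthy newborns, who have formed almost no B cell memory. The conventional sort is therefore adequate. Additional CD20, CD21 and CD24 gates aimed at memory cells would only waste material.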